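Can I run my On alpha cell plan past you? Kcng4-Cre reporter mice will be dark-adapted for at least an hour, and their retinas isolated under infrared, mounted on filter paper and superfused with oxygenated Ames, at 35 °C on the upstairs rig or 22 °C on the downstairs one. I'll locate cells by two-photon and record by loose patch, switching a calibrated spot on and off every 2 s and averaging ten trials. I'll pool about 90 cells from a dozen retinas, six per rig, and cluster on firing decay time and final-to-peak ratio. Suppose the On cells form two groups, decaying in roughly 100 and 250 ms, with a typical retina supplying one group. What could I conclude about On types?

Your rigs differ by 13 °C, and retinal kinetics typically slow roughly two- to threefold per ten degrees of cooling. That could easily turn a 100 ms decay into 250 ms and shift the final-to-peak ratio too. Real types should generally coexist within a retina, so getting one group from each points to the preparation. Averaging and pooling won't remove that difference.

I'd colour the clusters by rig, expecting the slow cells downstairs, then record everything at 35 °C and look for both groups side by side. Warming individual cells would test the explanation directly. As planned, you couldn't conclude there are two On types, because one type at two temperatures would give this result.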